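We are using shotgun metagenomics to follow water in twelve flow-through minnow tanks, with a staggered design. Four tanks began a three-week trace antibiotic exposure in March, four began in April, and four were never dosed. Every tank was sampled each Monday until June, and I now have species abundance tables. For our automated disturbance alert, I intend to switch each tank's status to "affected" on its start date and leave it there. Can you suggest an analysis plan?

Let the status switch on and off with the water's measured divergence. Low-dose shifts can take two weeks to emerge and fade within a week of washout, although skin may remain altered. Permanent positives would therefore probably teach false alarms, whatever the sequencing platform. At equal depth, within training tanks, calculate each cohort's Bray–Curtis distances to that Monday's never-dosed tanks. Assign "affected" only when these exceed distances among controls and before dosing, and omit doubtful weeks. Keep exposure history separately. Those timings are only rough guides, so trace both cohorts week by week.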